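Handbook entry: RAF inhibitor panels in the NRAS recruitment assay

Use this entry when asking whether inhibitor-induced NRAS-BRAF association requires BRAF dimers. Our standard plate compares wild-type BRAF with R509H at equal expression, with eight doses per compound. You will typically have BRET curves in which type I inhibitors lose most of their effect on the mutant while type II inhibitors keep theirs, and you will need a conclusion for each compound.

This pattern can arise even when both classes have the same dimerization requirement. R509H can weaken type I binding roughly fivefold, whereas type II compounds can bind normally and still dimerize it.

1. Measure every compound's binding to both purified kinase domains first, because empty pockets mimic dimer dependence. Use TR-FRET tracer displacement and Ki = IC50/(1 + [tracer]/Kd). Determine tracer Kd for each protein, since it may change too. Keep protein well below the IC50 to avoid masking differences.

2. Run kinase-domain dimerization BRET across your doses, because drug may restore pairing.

3. Compare raw amplitudes and mutant-to-wild-type ratios of Ki and both EC50s. Extend dosing for weakened binders, because shifted curves can look flat.

4. Call dependence from a lost response, or independence from a retained one, only when binding is preserved and dimers are eliminated. Otherwise record the requirement as unresolved.

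5. Seek support from drug-free E586K recruitment and from correlating dimerization and recruitment potencies. Neither establishes necessity.

The fivefold figure rests on few compounds and an engineered domain, so never use it to correct cellular curves.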